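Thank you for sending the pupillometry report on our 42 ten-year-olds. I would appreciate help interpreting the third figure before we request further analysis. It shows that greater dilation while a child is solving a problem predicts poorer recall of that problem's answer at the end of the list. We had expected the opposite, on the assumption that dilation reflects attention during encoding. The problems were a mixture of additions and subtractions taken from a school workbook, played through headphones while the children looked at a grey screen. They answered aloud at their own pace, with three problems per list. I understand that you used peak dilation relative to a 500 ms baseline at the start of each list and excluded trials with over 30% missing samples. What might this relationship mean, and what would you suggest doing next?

Most likely, dilation is tracking problem difficulty. Pupils widen with effort, and children tend to recall answers to multi-step calculations less well, possibly because intermediate totals compete with the answer or less capacity is left for remembering. So attention could still be helping encoding.

The measure may also contribute. With one baseline per list, dilation includes accumulated memory load, which is tied to list position. Slower answers also allow more time for a high peak, and speaking itself dilates the pupil.

I'd request a within-child reanalysis accounting for each problem's number of steps, carrying or borrowing, solution time, position and delay until recall, scored against the child's spoken answer. It should use a baseline before each problem and mean dilation in a fixed window before speech. Also check whether recall errors match intermediate totals more often than equally close numbers.

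If the relationship disappears, adding these changes one at a time will show why. If it persists, test difficulty-matched problems with three-second pauses after each answer.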